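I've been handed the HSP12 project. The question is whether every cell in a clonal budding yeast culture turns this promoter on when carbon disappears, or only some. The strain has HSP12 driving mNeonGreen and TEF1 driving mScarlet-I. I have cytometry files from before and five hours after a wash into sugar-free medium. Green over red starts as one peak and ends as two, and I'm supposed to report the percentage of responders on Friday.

Before counting, I need to ask what else lowers green and spares red. Removing glucose strongly acidifies only some cells. The commonly quoted pKa values look matched, but those reported in yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. Using 1 / (1 + 10^(pKa − pH)), a cell at pH 5 keeps roughly 30% of its green and 90% of its red. I could get both peaks with identical promoter activity, and rescaling to a control median would leave both there.

So I'll rebuild with HSP12 driving mScarlet-I, confirm that heat shock induces it, and divide red height by forward-scatter height (FSC-H) in unbudded singlets. Constitutive strains for each color will get the same wash. Red should track FSC-H and give one normalized peak. If constitutive green splits, my existing peaks can't establish who responded.

Quenching is still an inference, so I'll add pHluorin2 to the red-only strain and compare acidic cells with the rest at four and eight hours. The responder percentage has to wait for that.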